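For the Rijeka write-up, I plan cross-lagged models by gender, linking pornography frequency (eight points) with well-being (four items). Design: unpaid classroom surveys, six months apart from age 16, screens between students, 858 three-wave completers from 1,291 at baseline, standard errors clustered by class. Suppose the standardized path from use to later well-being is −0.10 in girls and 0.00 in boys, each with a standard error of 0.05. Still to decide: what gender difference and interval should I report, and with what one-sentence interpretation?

The comparison needs its own standard error, because a path that just reaches significance in girls and misses it in boys does not establish that the two differ. The difference, girls minus boys, is −0.10. Treating the estimates as independent, its standard error is √(0.05² + 0.05²), or 0.071. This gives a 95% interval of −0.24 to 0.04, with z = −1.41 and p ≈ 0.16.

Shared classrooms could make the two estimates covary. However, their sampling errors would need to correlate at about 0.5 for the interval to exclude zero, which is unlikely for adjusted slopes from different students. A contrast within the joint, class-clustered model will account for this and should give nearly the same interval.

Attrition also deserves thought, since 433 of 1,291 students, about 34%, are missing from the completer sample. Heavier users may have been lost more often, but selection on baseline use or well-being does not by itself bias a correctly specified regression that conditions on both. To distort the contrast, loss would have to depend on later well-being beyond those predictors, and alter the slopes differently by gender. A shift of about 0.04 in one direction would bring the result to borderline significance, so some sensitivity remains, but clear evidence of a difference would take considerably more. Nothing given suggests such selection, and much of the loss in classroom surveys is likely to reflect ordinary absence or failed record matching.

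The figure to report is a gender difference in standardized paths of −0.10 (SE 0.07, 95% CI −0.24 to 0.04, p ≈ 0.16). A suitable sentence is: "Among students completing all three waves, more frequent pornography use was associated with slightly lower subsequent well-being in girls, but the gender difference was inconclusive, with the data compatible with a more negative association in girls, no difference, or a slightly more negative association in boys."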